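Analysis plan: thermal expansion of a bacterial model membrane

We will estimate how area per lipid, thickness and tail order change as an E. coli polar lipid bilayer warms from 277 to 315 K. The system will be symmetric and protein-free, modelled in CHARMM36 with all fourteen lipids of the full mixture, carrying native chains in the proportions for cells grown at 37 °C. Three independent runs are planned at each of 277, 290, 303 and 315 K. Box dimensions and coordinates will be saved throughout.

Excess order in the cold is a concern when this mixture is cut down to a few species bearing its dominant chains, although not every laboratory finds the same effect. Such reduced models need to be compared with the full mixture. Our bilayer is itself the full mixture, with its minor chains and saturated fraction intact, so we will use the composition as specified and follow the standard analysis.

1. We will build each replicate with a different random lateral arrangement of lipids, keeping the two leaflets identical in composition. After adding water and ions, we will minimize the energy and equilibrate with semi-isotropic pressure coupling at 1 bar.

2. We will plot box area and potential energy against time and discard the initial period of drift. The cutoff will be set for each run, since colder bilayers relax more slowly.

3. Area per lipid will be the lateral box area divided by the number of lipids in one leaflet, with each cardiolipin counted as one molecule.

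4. Thickness will be the distance between the mean phosphorus positions of the two leaflets, measured along the normal after centring the bilayer.

5. Tail order will be calculated for each carbon as S = ⟨3cos²θ − 1⟩/2, where θ is the angle between a carbon–hydrogen bond and the bilayer normal. Each chain type will have its own profile.

6. Each run will contribute one time average per property. We will give the mean and standard error across the three runs at each temperature.

7. We will obtain the area expansion coefficient from the slope of the natural logarithm of area against temperature, and treat thickness in the same way.

The resulting curves and coefficients will be reported directly as the CHARMM36 predictions for the full E. coli polar lipid mixture.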